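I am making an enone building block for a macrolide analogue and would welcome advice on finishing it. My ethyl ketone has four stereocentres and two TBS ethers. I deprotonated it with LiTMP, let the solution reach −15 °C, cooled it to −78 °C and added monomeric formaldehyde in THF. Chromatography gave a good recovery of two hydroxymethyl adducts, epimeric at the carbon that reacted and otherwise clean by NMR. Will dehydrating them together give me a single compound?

Most chemists would acetylate the mixture and eliminate with DBU, and that is the right choice here. Enolate temperature becomes a concern when this sequence makes a trisubstituted alkene. In that setting, taking a complex ethyl ketone above −30 °C with LiTMP can lead to roughly 3:1 E/Z, even after recooling. Your aldehyde, however, was formaldehyde. The new alkene will carry two hydrogens at one end, so it has no E or Z form. Elimination also removes the stereocentre that distinguishes your adducts, and both will give the same enone.

Go ahead with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for half an hour. Work up with pH 7 buffer, purify, and expose the acetates to DBU in THF at room temperature. Follow the reaction by TLC and add buffer once they are gone, since terminal enones are reactive conjugate acceptors. You should see two vinyl signals of equal area, which belong to the two terminal protons of one product.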